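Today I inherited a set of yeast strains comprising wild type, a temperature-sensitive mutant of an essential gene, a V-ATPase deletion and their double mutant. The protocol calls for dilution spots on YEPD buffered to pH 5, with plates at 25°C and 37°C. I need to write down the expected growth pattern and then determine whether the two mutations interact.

I am tempted to write "no growth" for the conditional mutant at 37°C, but this medium could reverse that. Both glc7-12 and rsp5-1 grow on it at that temperature, despite affecting different enzymes, and it is their vma double mutants that barely grow. Two alleles do not make a rule, so I will test mine beside wild type, with and without buffer, at both temperatures.

If only the buffered plate permits mutant growth at 37°C, I have suppression. I can then ask whether the double mutant's relative fitness on that plate falls below the product of the singles.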